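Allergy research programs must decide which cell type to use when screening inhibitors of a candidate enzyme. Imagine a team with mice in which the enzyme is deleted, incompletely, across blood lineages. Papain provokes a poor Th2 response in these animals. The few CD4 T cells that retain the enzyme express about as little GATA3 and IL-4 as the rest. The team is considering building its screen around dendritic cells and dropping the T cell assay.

The choice of screen depends on whether T cells themselves need the enzyme, and these data cannot yet say. Developing Th2 cells make the IL-4 that drives further differentiation. If the deleted majority cannot sustain that loop, the intact minority may stall with it. Dropping the T cell assay could thus discard the relevant cell type.

Begin by setting the enzyme-positive cells against T cells from separate, papain-treated controls. If they respond normally, they are a valid reference. If they are impaired, postpone the choice until mixed marrow chimeras are available.

Transplant equal quantities of CD45.1/CD45.2 control and CD45.2 mutant marrow into irradiated CD45.1 recipients, and leave at least eight weeks before giving papain. For mutant share m and deletion efficiency d, the expected gene-sufficient fraction is 1 − md. With 85% deletion, this design raises it from 15% to nearly 60%.

At analysis, select live single CD4+ T cells, assign them to donors and remove host cells. Stain for the enzyme so that escapers do not blur the mutant result. Score GATA3+ IL-4+ frequency for each donor. Use the GATA3-high to GATA3-low ratio to assess differentiation, and IL-4 within each gate to assess output.

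The essential check is a vigorous control donor response, ideally judged against recipients of control marrow alone. Then test the donors as pairs within mice. Persistent mutant failure establishes an intrinsic defect and justifies a T cell screen, although supplying IL-4 in that assay may bypass the requirement. Recovery of both donors favors an environmental cause, without identifying dendritic cells as its source. Failure of both requires another round with less mutant marrow.

Support for this masking effect comes from a single factor, without a direct test of IL-4 shortage. Genotyping sorted enzyme-positive cells will show whether they truly retain both alleles.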